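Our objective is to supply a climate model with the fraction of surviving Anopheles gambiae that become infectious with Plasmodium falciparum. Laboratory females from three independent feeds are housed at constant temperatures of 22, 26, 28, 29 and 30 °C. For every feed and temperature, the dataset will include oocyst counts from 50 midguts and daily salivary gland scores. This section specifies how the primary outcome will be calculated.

Common practice takes oocyst prevalence as the eventual infectious fraction, which overlooks established infections that fail above 28 °C. At 30 °C, this can inflate the answer roughly sevenfold. We will therefore follow gland prevalence to its plateau, so that delay is not mistaken for failure, and divide the plateau by oocyst prevalence to estimate conversion. Conversion will receive its own temperature curve, apart from establishment and speed. The primary outcome will be oocyst prevalence times conversion, with both uncertainties propagated. Because evidence at 30 °C is sparse, we will check agreement across feeds.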